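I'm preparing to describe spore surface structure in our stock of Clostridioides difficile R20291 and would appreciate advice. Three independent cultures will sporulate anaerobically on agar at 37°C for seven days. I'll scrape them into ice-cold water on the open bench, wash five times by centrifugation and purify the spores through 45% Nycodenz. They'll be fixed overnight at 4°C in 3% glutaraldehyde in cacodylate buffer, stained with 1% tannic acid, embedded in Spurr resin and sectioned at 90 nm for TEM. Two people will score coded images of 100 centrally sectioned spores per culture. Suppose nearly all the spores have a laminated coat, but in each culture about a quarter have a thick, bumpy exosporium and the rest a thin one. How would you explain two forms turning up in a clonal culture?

I picture what one of these spores goes through. It develops inside a mother cell, which lays down its coat and exosporium over hours and then lyses. By day seven, most released spores have been dormant for some time, with dehydrated cores and essentially no metabolism.

Then it meets air and ice-cold water. Could that create the layers or the bumps? Oxygen harms vegetative cells, but this spore cannot respond by making protein, and the mother cell that built its surface is gone. Air might oxidise some remaining cysteines, but that would have to add or rearrange tens of nanometres of material in only a quarter of the spores. That is implausible in cold water. The spore also meets no bile salt germinant during washing or in Nycodenz, so it should still be dormant when glutaraldehyde fixes it.

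Could handling strip a thick layer down to a thin one? Centrifugation may remove loose material, but there is no sonication or protease treatment here. Substantial stripping should leave torn edges and partly peeled spores, and I would not expect two coherent forms at similar frequencies in three cultures. Scoring central sections limits false thickening from oblique cuts, although a section can miss local bumps, making the quarter approximate.

So I would read these as two real developmental outcomes built on a shared laminated coat. Clonal mother cells differ in when they sporulate, their local nutrient supply and how strongly they express late sporulation genes. Variation in the supply of cysteine-rich assembly proteins such as CdeC and CdeM could be amplified by self-assembly, giving some spores a thick, bumpy layer and others a thin one. Reversible phase variation could also contribute, and the images alone cannot identify the mechanism. I would report two exosporium morphotypes at roughly one to three, and expect cultures regrown from single colonies to produce both again.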